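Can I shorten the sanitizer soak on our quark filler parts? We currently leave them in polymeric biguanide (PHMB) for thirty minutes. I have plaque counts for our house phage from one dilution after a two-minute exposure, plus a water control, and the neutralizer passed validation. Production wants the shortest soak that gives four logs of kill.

Most people would extrapolate the two-minute log drop. However, PHMB may bundle live phages so that many make one plaque, inflating apparent kill despite a validated neutralizer.

First sample at 2, 10, 20 and 30 minutes, plating successive tenfold dilutions beyond the expected blank. Counts should fall tenfold per step, and titers should not climb back beyond water-control variation. If either expectation repeatedly fails, suspect aggregation and derive no soak time. Even smooth curves can hide stable bundles. The evidence here is only qualitative, so seek electron micrographs showing damaged phages before shortening anything.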